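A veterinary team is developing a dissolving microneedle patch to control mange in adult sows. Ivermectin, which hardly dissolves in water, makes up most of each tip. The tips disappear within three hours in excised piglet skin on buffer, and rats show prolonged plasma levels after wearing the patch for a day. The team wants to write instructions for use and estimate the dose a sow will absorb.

**Question 1. Most people would first prescribe one day of wear and expect somewhat less delivery than in rats. Why might that fail?**

It assumes that the tips have left the backing by then. Tips made mainly of poorly soluble drug can need days in thick, living pig skin, probably because little water reaches them. Soaked piglet skin and thin rat skin can hide this delay. Peeling the patch off early removes the attached tips, so the sow may get almost no depot, and the forecast can be wrong by more than an order of magnitude.

**Question 2. How should the team decide when the patch comes off?**

They should test the finished patch and dressing on live sows for 24, 48 and, say, 72 hours. They should inspect used patches under a microscope and measure drug in patches, dressings and skin wipes. Intact tips with much leftover drug justify trying longer wear, although in vivo imaging is useful to exclude shallow insertion. Blood should be drawn just before removal, at short intervals afterward, daily through the first week and weekly thereafter. A prompt fall suggests little depot. The right duration is the shortest tolerated one at which the tips have gone, leftover drug has stopped falling and plasma drug persists. The evidence for multi-day wear is limited and comes from minipigs, so the sows must settle the matter.

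**Question 3. How should they estimate the absorbed dose?**

They need an intravenous reference in sows and an assay that covers delivery from below 1% to roughly 60%. With AUC as the area under the plasma curve, absorbed dose = intravenous dose × patch AUC / intravenous AUC. Dividing by the load gives the absorbed fraction, and site biopsies reveal unabsorbed drug. Subtracting leftovers from the load gives only an upper limit, since missing drug need not have reached the blood.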